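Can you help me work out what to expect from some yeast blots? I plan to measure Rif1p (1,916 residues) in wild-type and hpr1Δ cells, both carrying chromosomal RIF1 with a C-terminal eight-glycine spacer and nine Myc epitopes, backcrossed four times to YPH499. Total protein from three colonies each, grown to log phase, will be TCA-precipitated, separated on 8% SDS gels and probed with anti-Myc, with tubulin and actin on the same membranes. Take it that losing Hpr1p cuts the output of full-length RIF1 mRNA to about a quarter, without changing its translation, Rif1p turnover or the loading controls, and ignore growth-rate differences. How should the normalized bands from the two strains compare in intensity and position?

Let's begin with the balance of synthesis and loss. With translation per message and turnover unchanged, a quarter as much full-length mRNA gives us a quarter as much protein. Any prematurely ended transcripts would lack the C-terminal Myc sequence, so we wouldn't expect them to produce shorter bands.

Could the tag mislead us? Nine Myc epitopes might alter Rif1p abundance or telomere function, but both strains carry the same allele, so a shared effect divides out. We would need a strong effect specific to hpr1Δ, which your assumptions about translation and turnover largely exclude. Telomere function doesn't determine detection on a denaturing blot.

Routine blotting works best for medium-sized proteins that dissolve and transfer readily, and ours is large: roughly 220 kDa, plus about 15 kDa of tag. It will run high on an 8% gel and may transfer less completely than actin or tubulin. However, that fractional loss should be similar in neighbouring lanes, so it costs us sensitivity without much changing the ratio. Thoroughly dissolving the TCA pellets and using a long wet transfer should suffice, while a wild-type dilution series will confirm that Myc and the abundant loading controls are in their linear ranges.

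We should therefore expect the normalized hpr1Δ band to be about 25% as intense as the wild-type band, using either loading control. Both should sit at the same position near the top of the gel, at roughly 235 kDa or a somewhat higher apparent mass.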